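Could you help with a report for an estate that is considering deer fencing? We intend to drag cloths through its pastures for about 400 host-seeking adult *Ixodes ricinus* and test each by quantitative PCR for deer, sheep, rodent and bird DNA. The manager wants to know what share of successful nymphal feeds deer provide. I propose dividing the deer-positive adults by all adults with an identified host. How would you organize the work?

A quick division could credit deer with nymphs that they actually fed as larvae. In laboratory-reared, membrane-fed *I. ricinus*, some adults contain DNA from the larval host, sometimes with no nymphal host detected. How often wild adults do so is unsettled, and findings vary between labs, so proceed as follows.

First, look for repeatable two-host signals in your adults, running host-seeking nymphs and extraction blanks beside them. An excess in adults points toward leftover larval DNA, but its absence does not clear them.

Whatever you find, test adults given different known blood at each stage, including freshly molted ones. Controls are adults never given the larval blood type. Larval signal above control levels rules out stage assignment. Equally frequent signal in controls means fixing contamination or specificity and retesting. Few detected meals make the check inconclusive.

Calculate your share only if many show the nymphal host and none the larval host, for comparable hosts and tick ages. Otherwise, report deer detections as "larval or nymphal meal, stage unresolved," and try counting nymphs on the estate's animals to inform the fencing decision.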